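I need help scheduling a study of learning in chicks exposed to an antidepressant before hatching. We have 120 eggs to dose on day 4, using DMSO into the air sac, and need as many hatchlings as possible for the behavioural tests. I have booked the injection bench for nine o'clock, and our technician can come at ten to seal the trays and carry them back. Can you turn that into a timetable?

A day 4 embryo floats to the highest point of the yolk, so in a standing egg it sits right under your DMSO. Even minutes there reportedly cost embryos, and your schedule allows an hour. Have the technician and melted wax ready at nine. Dose one egg, seal it and rest it on its side immediately, then begin the next, interleaving treatments. Carry and incubate them sideways too. This rests on experience rather than controlled testing, so rehearse with vehicle and uninjected eggs and compare their survival before committing all 120.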